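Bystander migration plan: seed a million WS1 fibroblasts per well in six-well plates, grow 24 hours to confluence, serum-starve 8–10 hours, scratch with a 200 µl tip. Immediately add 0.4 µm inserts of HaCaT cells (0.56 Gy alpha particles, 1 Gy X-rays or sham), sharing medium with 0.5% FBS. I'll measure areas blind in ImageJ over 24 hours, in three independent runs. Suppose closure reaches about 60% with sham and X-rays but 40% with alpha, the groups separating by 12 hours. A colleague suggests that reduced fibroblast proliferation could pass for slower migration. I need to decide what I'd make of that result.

I need to compare how much gap division could fill with the difference observed. A 200 µl tip leaves roughly 700 µm, so 60% closure means each edge advances about 210 µm, against 140 µm for 40%. That is roughly 9 versus 6 µm per hour, both ordinary fibroblast crawling speeds.

For proliferation to explain this, it would have to supply a third of control closure and be abolished by the alpha signal. Yet a million cells on 9.6 cm² are crowded and contact-inhibited, then starved and kept in 0.5% serum. The short starvation won't arrest every cell, but I'd guess only a few to ten percent divide during the assay, mostly far from the edge. Quiescent cells stimulated by scratching or keratinocyte factors need roughly 20 hours or more to reach mitosis, whereas my groups separate by 12 hours. Division is too scarce and too late to account for that.

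I would read the result as slower fibroblast migration caused by diffusible signals from alpha-irradiated HaCaT cells, with no detectable effect from X-rays at this dose. EdU labelling at the edge could reassure my colleague, but I expect proliferation to contribute little.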